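Orient MEG dipoles with link vectors instead of finer normals

MEG source models often fix each dipole perpendicular to a decimated cortical mesh. Because decimation distorts the mesh, the obvious upgrade is to take normals from the full-resolution surface or average them over local patches. On the white matter surface, neither meaningfully improves model fit. Link vectors, which point from each white vertex to its matching pial vertex, improve fit in nearly everyone. If your recordings have a high signal-to-noise ratio and your pipeline fixes dipoles to white-surface normals, refining those normals costs effort and misses this gain. This is known for visual and motor evoked responses recorded with head-casts and inverted with an empirical Bayesian beamformer.

A possible explanation is that link vectors better follow cortical columns, which need not cross either boundary at right angles. They might instead better capture the net current of an extended patch of cortex. The established gain is in fit, which does not by itself prove more accurate localization.

To build link vectors, start with white and pial surfaces whose vertices correspond one to one. An ordinary 1 mm T1 scan is sufficient. Decimate the pial surface about tenfold, to roughly 30,000 vertices, by removing vertices. Keep the same vertices in the white surface and copy the triangulation, because decimating the two independently destroys the pairing. Place sources at the white vertices, which fit evoked responses best overall. Set each orientation to (p − w)/‖p − w‖, where p and w are the paired pial and white positions, and recompute the lead fields.

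Use link vectors specifically. Variational vector fields also draw on both surfaces, but do not reliably help on the white surface.

Link vectors also beat decimated normals in pial and two-layer source spaces. Refined normals do sometimes help there, though less consistently. In very noisy simulated data, even large orientation errors make no detectable difference to fit.

Do not assume either that the ranking carries over or that normals are adequate for recordings without head-casts, EEG, induced activity, coarser meshes or other inversion algorithms. In those settings, invert a few participants' data at the same white vertices with decimated normals, full-resolution normals and link vectors, however small the angles between them. Compare cross-validated error or free energy, counting both gains and losses of more than 3 in free energy relative to decimated normals. Adopt the consistent winner, or keep your current method if there is none.

For evoked head-cast MEG with an empirical Bayesian beamformer, skip refining white-surface normals and use link vectors.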